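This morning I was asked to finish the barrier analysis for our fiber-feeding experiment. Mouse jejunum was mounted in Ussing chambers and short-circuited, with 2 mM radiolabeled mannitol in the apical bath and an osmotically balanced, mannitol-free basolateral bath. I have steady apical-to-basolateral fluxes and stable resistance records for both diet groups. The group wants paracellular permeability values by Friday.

Could a carrier be contributing to these numbers? With phosphate at 2 mM it could, because even saturated transport can rival diffusion, and I would need the reversed gradient to check. But this probe is mannitol, which has no appreciable active uptake in jejunum and crosses essentially between the cells. One direction is enough.

I will calculate P = J/C, using 2 µmol per cubic centimeter for C, average the tissues within each mouse, and compare the diets. The values can go out as paracellular mannitol permeability.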